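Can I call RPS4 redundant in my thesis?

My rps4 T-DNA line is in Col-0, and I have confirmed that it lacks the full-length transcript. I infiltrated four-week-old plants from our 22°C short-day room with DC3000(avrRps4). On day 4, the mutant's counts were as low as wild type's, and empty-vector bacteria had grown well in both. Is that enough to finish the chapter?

**Best answer:** Not yet. Raise and infect another batch at 24°C, measured beside the rosettes, keeping a 22°C set for comparison. Those two degrees can take this mutant from normal resistance to full susceptibility while Col-0 stays protected. In the cooler room, other defenses cover for RPS4, partly through SNC1, a temperature-sensitive gene particular to Columbia. Avoid 28°C, where wild type fails too. Not every lab sees this shift, so check with independent repeats and your empty-vector controls. Meanwhile, write "not detectably required in Col-0 at 22°C."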